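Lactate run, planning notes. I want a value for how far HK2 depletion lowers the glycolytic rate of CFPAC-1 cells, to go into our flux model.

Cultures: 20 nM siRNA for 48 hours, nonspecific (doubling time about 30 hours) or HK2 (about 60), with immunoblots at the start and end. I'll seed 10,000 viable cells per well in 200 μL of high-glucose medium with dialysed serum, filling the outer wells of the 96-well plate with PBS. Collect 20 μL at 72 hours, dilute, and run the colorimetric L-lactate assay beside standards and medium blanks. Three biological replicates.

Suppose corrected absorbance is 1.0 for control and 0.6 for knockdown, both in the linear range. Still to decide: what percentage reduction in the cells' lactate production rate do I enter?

Let's go through what each ingredient does in the well. Dialysed serum removes most background lactate but can retain lactate dehydrogenase, which interferes with some kits. Dilution and standards made in matching medium should keep that small. The PBS border limits evaporation, the plastic is the same for both groups, and a single final sample cannot disturb the cultures. The medium supplies about 5 μmol of glucose, while we would expect very roughly 0.5 to 2 μmol of lactate, so fuel should not run out.

The siRNA, however, has a second effect. Besides depleting HK2, it doubles the doubling time, and we then leave the cells for 72 hours. Equal seeding only gives us equal numbers at the start. Controls go through 2.4 doublings to about 53,000 cells, while knockdown cells go through 1.2 to about 23,000.

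Accumulated lactate is the rate per cell multiplied by the area under the growth curve. For exponential growth, that area is the increase in cell number times the doubling time, divided by ln 2. We get about 1.85 million cell-hours for control and 1.12 million for knockdown. Their ratio is 0.61, so growth alone predicts almost exactly our absorbance ratio of 0.60. Dividing one by the other gives a relative rate per cell of 0.99.

Could crowding change that? Controls may approach confluence near the end, but even a complete stop at 40,000 cells would remove only about 4% of their cell-hours. That leaves us far from a 40% effect.

We should enter approximately 0% reduction in lactate production per cell, provided those doubling times hold during the assay. To firm that up, we can count parallel wells over time, or measure lactate over four to six hours in fresh medium and normalise to cell number. We should not divide the 72-hour signal by final counts, which would falsely suggest a rise of nearly 40%.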